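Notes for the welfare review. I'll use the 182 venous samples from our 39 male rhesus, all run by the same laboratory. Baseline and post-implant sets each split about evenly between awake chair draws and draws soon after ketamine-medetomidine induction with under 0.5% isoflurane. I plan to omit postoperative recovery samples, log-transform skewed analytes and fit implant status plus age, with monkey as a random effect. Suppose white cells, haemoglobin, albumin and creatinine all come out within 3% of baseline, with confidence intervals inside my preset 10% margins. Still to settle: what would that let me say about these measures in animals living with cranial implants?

Anaesthesia can lower white cells, haemoglobin and albumin relative to awake draws. To create or hide an implant effect, though, it would need to be unevenly represented, and both sets are about half anaesthetised. The shift therefore largely cancels, and any extra scatter is already in the confidence intervals. The model accounts for age and repeated sampling.

Intervals inside preset margins support equivalence, which is stronger than finding no significant difference. I could say that, outside postoperative recovery, average white cell count, haemoglobin, albumin and creatinine in our implanted males are equivalent to baseline within 10%, with estimated differences of no more than 3%.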